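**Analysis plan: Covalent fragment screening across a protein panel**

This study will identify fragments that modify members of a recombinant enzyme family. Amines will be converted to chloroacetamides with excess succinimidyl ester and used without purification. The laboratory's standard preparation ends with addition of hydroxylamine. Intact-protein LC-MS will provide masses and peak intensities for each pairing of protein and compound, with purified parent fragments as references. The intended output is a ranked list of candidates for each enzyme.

Decide whether to quench separately for every protein before screening. Hydroxylamine can abolish a target's MS signal even when its homologues tolerate it. Compare absolute signal and adducts after full incubation with DMSO, hydroxylamine, and quenched and unquenched reagent blanks. Where hydroxylamine depresses the signal, screen unquenched if the blank stays mostly unmodified; otherwise, use less ester or purify. Retain reagent-only wells to measure background. Rank expected single adducts exceeding the parent's labelling within each protein and quench condition, exclude multiple labelling, and require confirmation with purified material.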